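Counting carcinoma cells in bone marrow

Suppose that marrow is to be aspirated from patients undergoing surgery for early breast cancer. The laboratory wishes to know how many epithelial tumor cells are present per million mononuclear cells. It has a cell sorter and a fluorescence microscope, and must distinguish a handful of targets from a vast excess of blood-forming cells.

The traditional first move is to remove everything bearing CD45. In patient blood this also removes some real tumor cells, and breast cancer is among the diseases in which imaging reveals them. Whether marrow suffers a similar loss should be tested on the aspirates themselves.

Begin with undepleted mononuclear cells and block their Fc receptors. Label CD3, CD14, CD16, CD19, CD20 and CD56 with a common fluorophore, giving EpCAM, CD45 and viability their own colors. Sort the living EpCAM-positive cells into lineage-negative and lineage-positive fractions, noting CD45 merely as a property of each cell. The second fraction matters because the lineage stain is an incomplete remedy: circulating cells in some metastatic breast cancers display CD3, and at times CD14.

Examine both fractions microscopically for single, nucleated, tumor-like cells. Normal marrow includes EpCAM-positive cells, notably erythroid precursors, so cancer-free marrow is needed as a control. Appearance can also deceive, which makes copy-number comparison with the patient's leukocytes desirable.

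For these aspirates, report every subset that exceeds control levels as candidate tumor cells per million, and identify those confirmed genomically.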